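A gel band that survives the enzyme RNase H is easily dismissed as containing no R-loop, the RNA–DNA pairing that this enzyme attacks. Yet real R-loops can survive when their displaced DNA strand folds into a four-stranded knot, probably because it is very stable. Counting only what disappears understates them.

A convincing band can mislead too. An antibody to a receptor's tag can reveal the immature protein while overlooking the more abundant, sugar-bearing mature form. Why is unknown, but another antibody sees both. In each case, one responsive form is mistaken for the whole.

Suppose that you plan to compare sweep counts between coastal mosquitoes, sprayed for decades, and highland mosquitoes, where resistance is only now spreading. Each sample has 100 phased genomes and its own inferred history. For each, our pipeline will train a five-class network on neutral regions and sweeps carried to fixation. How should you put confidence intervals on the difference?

Your groups hold different mixtures of forms, so a counter that favors one form can create a difference that no interval will expose. Old coastal sweeps correspond to the digestible R-loops and the visible receptor, and young highland sweeps to the forms left out. Partial hard sweeps can be assigned chiefly to linked classes, and rarely to soft, even when exactly central. They probably look like the edges of completed sweeps. The highlands would seem to have fewer targets of selection than they do.

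There is no second band to add here, because linked calls also contain true flanks. Ask us for nine classes, including partial hard, partial soft and their linked equivalents, with about 2,000 simulations each and partial sweeps stopping at 0.20–0.99. Labs have had varying results, so check held-out confusion matrices for both models in each population. Aim to detect roughly three quarters of partial hard sweeps, with the original classes about as accurate as before. Then bootstrap genomic blocks for your intervals, reporting completed and partial counts separately beside their detection rates.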